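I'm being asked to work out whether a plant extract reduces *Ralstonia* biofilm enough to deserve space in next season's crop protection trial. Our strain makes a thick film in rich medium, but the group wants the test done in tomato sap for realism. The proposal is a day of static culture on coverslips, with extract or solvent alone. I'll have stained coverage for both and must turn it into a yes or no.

I should secure a solvent control with real biofilm in sap before testing the extract, trying coated glass if bare glass gives little. This bacterium can form only microcolonies on plain coverslips in sap. With almost nothing to reduce, I could discard a useful extract.

First I'll compare filtered sap with rich medium on bare glass and record growth. Ample biofilm in sap would let me proceed as proposed. Failing that, I'll spend about a week preparing carboxymethyl cellulose (CMC)–dopamine. It lifts coverage on glass about sixfold in tomato sap, but that is known for just one strain, so I must check ours.

I'll start with sodium CMC at 10 mg/mL in 0.1 M MES at pH 5.5, plus one-third volume of ethanol. One molar equivalent of DMTMM goes in for 15 minutes, followed by 0.7 equivalents of dopamine hydrochloride. After a day of stirring in the dark at room temperature come two days of dialysis against 1% NaCl and three against water. I'll freeze-dry it, store it at −20°C, and look for bound dopamine at 280 nm.

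The coverslips then get 20 mg/mL conjugate in water, with 20 µL of 1 M NaOH per mL, overnight at 37°C. After three water rinses, I'll verify the layer with Calcofluor White.

Coated and bare coverslips will receive sap cultures at OD600 0.1 for 24 hours at 28°C. I'll draw off the culture, stain for 25 minutes with 1% crystal violet, wash three times, and measure ten or more fields per condition. Every condition gets a cell-free blank. Any dye in the coating would both flatter the coating and masquerade as biofilm that withstood the extract.

If blank-corrected coverage rises, I'll compare extract and solvent on coated glass. If it doesn't, I'll hold the trial decision while I examine nutrients, time and flow.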